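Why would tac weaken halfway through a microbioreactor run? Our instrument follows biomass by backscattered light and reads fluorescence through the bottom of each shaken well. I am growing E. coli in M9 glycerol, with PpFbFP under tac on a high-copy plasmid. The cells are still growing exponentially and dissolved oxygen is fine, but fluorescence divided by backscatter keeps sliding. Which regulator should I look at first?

Curves like yours can arise when growth outpaces the accumulation of fluorescent protein, even with constant transcription. Heavily expressed PpFbFP and EcFbFP do this in minimal medium, particularly on glycerol, partly through degradation and perhaps through flavin shortage. Using backscatter for biomass changes none of that.

Hold off on regulators. Put iLOV and YFP separately into your vector, and run both in the same host and aerated medium. Subtract the fluorescence/biomass of nonexpressing cells and compare exponential-phase trends. Blame tac only if YFP slides too, and adopt iLOV if it follows YFP.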